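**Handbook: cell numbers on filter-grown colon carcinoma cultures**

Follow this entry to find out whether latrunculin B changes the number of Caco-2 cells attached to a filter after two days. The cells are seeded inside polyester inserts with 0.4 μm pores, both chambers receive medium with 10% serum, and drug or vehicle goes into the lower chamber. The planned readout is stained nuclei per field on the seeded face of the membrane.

In long assays on 8 μm inserts with serum on both sides, carcinoma cells cross and drop into the lower well, escaping a membrane count. These cells cannot pass through 0.4 μm pores, so the ordinary readout applies.

1. Rinse and fix the inserts at 48 hours, so that every group has equal exposure.
2. Stain the nuclei without swabbing, because the cells you want are on top.
3. Discard the lower plate, since no cells can reach it through the filter.
4. Count random fields to avoid selection bias, and compare drug with vehicle.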